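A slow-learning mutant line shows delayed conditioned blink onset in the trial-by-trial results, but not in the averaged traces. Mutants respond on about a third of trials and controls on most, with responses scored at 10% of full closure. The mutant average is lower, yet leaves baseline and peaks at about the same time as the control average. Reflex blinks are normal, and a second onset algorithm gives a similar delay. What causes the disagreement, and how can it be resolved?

The likeliest cause is that small, randomly timed eyelid movements are passing your 10% criterion. They make up more of the scored responses when true responses are rare, and pull the mean onset toward the middle of the search window, which usually means later. In the averaged trace they flatten out. A second algorithm still times the same false responses.

Two other causes deserve a check. Smaller true responses are detected later. With a linear rise over 150 ms, an 80% closure crosses your criterion after about 19 ms, whereas a 20% closure takes 75 ms. Velocity and noise-based methods also detect shallow rises late. Alternatively, some mutant responses may really be late, since an average leaves baseline with its earliest trials, although the matching peaks argue against a shift of the whole response.

Start by plotting onset and peak time against amplitude for individual responses, since the lower average could simply reflect fewer of them. Look for small events scattered across the window and large ones that agree between genotypes. To estimate contamination, score an equally long stimulus-free window. Then scale control responses down to mutant amplitudes, add real baseline noise to restore the original noise level, and run both algorithms. Any delay this produces is measurement bias.

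For the final analysis, measure onset at a fixed fraction of each response's own peak, or extrapolate the rising phase back to baseline, and confirm on the scaled traces that the method is unbiased. Neither removes false responses, so include each trial's amplitude in a mixed model of latency, with genotype and session as fixed effects and mouse and session within mouse as random effects. Check that the genotypes overlap in amplitude, and repeat with a stricter threshold chosen blind to genotype. Show the unadjusted result too, since adjustment can hide a real change in both size and timing.

Use cue-only trials where possible so that the reflex does not hide the peak. If single trials are too noisy, average each mouse's responses and normalize to their peak, keeping the mouse as the statistical unit.

A delay that persists among large responses of similar size is probably real, and comparison with controls earlier in training will show whether it just reflects learning stage. Otherwise, report weaker conditioning without evidence of altered timing.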